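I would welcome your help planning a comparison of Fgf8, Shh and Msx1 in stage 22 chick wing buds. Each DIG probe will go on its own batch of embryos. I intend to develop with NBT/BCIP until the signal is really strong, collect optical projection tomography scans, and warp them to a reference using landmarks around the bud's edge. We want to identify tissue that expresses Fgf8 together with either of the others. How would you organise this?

I would change the Fgf8 detection and add sections. Under the conditions you describe, dark Fgf8 stain maps into the mesenchyme, although the transcript is confined to the apical ectodermal ridge. It overlaps Shh there, and you would be reporting coexpression between separate tissues. Overlap with mesenchymal Msx1 would be equally suspect. Dark stain can block the autofluorescence that records anatomy, so lost ridge landmarks may be responsible. A clear outline is no guarantee, however, since broad signal or coarse mapping could also produce the spread.

1. Stage the embryos carefully, and set some aside from each batch for sectioning.

2. Fix those intended for Fgf8 without glutaraldehyde, to minimise autofluorescence.

3. Hybridise as usual, then detect Fgf8 with a peroxidase-linked anti-DIG antibody and an Alexa Fluor 568 tyramide kit. Use the manufacturer's procedure, scaling up the volumes to cover whole embryos. This confines the mapped signal more closely to the ridge. The tighter localisation is established at stage 24, and stage may contribute, so your gain could differ in size.

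4. Keep NBT/BCIP for locating the broad Shh and Msx1 domains, but stop at moderate intensity.

5. Scan, warp and mark each place where Fgf8 meets or overlaps another gene. Treat these as places to examine, because even tyramide maps cannot reliably resolve thin or touching layers.

6. Cut the reserved buds through those places, across the ridge, so that epithelium and mesenchyme are both visible. Hybridise adjacent sections for Fgf8 and the other gene. Protect time for this step above all, since it supplies evidence independent of the scan and the warp.

Where the sections put one gene in the ridge and the other only beneath it, report neighbouring domains. Where they put both in the same part of the ridge, report shared expression.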